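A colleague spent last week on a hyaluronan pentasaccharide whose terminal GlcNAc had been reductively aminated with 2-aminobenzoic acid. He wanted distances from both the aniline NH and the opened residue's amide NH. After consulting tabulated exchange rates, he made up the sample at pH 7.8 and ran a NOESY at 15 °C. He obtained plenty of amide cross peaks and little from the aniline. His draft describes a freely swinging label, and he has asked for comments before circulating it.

The missing cross peaks do not establish free motion, because solvent exchange could also remove them. At pH 7.8, the aniline NH is probably still exchanging through protonation. The sugar amide should tolerate more base than the tables imply, so I would expect the best conditions near pH 9.4.

His estimate cannot exclude that region. The rates balance at pH = [pKw + log10(kA/kB)]/2, where kA describes acid-catalyzed aniline exchange and kB describes base-catalyzed amide exchange. If each is wrong by a factor of ten, the balance can move a full unit.

He should prepare the sample in 95% H2O and 5% D2O and take 1D spectra at 15 °C from pH 6 to about 10, crowding the points above 8.5. This matters because 9.4 is based on just one compound, and buffer or temperature may move it. He should watch the two linker protons themselves, since the other amides may respond differently. An exchange rate k broadens a line by roughly k/π hertz. The new NOESY belongs where the weaker signal is best, with further cooling if needed.

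Next, he should assign proton and carbon shifts at that pH and at 6. If they barely differ, he can reasonably apply the structure throughout the interval, and his existing amide NOEs remain useful. If they differ substantially, the model may hold only in base.

He should then compare shifts with the unmodified pentasaccharide, keeping that sugar near pH 6 to avoid epimerization or degradation. Unaffected residues can adopt established conformations. The opened ring requires its own NOEs and three-bond couplings, fitted with several conformers.

Finally, he should measure NH temperature coefficients. A small magnitude for the aniline would suggest a hydrogen bond to the ortho carboxylate. Any other label would need a new screen, particularly the 3- or 4-amino isomer, which cannot make that bond.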